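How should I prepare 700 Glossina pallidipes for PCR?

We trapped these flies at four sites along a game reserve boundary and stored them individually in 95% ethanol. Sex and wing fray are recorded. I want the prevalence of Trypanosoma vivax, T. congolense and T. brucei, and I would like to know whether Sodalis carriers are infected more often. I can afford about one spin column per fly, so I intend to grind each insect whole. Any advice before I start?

Your flies were feeding in the wild, so their abdomens may hold trypanosomes they merely swallowed. That DNA reportedly stays detectable for up to eight days in abdomens, against 24 hours in heads. With a meal every three days and 5% of meals infected, residue alone could make up to about 13% of whole flies positive, but only about 2% of heads.

Spend each column on the head plus proboscis. Cut it off with a fresh blade, store the body, freeze the head in liquid nitrogen, crush, purify and elute in about 60 µL. Run ITS1 PCR for trypanosomes and haemolysin gene PCR for Sodalis, checking negatives with a tsetse PCR.

This extract includes foregut and salivary ducts and detects all four targets. Even T. brucei appears far more often than dissection rates suggest.

Fit a logistic regression for each trypanosome on Sodalis status, sex, age and site. Call head positivity a proxy, since it misses midgut-only infections and does not prove transmissibility. The clearance times are preliminary, so use any spare columns on paired abdomens.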